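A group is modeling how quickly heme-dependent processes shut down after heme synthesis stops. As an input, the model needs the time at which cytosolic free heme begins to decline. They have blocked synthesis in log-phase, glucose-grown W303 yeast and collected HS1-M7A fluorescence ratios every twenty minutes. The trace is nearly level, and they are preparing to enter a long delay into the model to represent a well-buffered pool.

A long delay would mistake a sensor with nothing to lose for a stable pool, and every predicted shutdown time would inherit the error.

To see why, assume simple binding. Occupancy is f = H/(H + K), where H is free heme and K is the dissociation constant. Halving H changes occupancy to f/(2 − f). A sensor starting at 40% thus falls to 25%, one at 70% falls to about 54%, and one at 4% falls to about 2%, a change easily lost in noise.

The first case describes M7A in S288C derivatives, whose defective HAP1 raises free heme. W303 has functional Hap1 and a much smaller free pool, although it is not short of heme. There M7A usually resembles the third case, and the higher-affinity HS1 resembles the second.

The time course should therefore be repeated with HS1. Evidence for these W303 baselines is limited, so read both sensors in untreated cells first. Measure R_empty in heme-depleted cells and R_full in permeabilized, hemin-saturated cells, then convert each eGFP/mKATE2 ratio with f = (R − R_empty)/(R_full − R_empty). Estimate the onset from when occupancy drops beyond replicate noise.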